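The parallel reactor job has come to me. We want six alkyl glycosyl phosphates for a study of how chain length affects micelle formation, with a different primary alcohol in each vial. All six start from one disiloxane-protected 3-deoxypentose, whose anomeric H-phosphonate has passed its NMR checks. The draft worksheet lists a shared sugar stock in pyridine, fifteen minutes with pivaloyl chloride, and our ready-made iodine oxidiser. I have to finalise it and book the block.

What catches my eye is the anomeric phosphorus on a sugar with no acyl groups to calm it. Once activated, that group can leave, and pyridine could take its place. Every vial might lose much of its sugar as the N-glycosyl pyridinium salt, so comparing vials would not reveal the cause.

I'll make the stock in dry 2,6-lutidine, which is too hindered to attack carbon easily. Our ready-made oxidiser contains pyridine, so that has to go as well.

Each vial gets 4–5 equivalents of alcohol and then 4.5 of pivaloyl chloride. Fifteen minutes won't do. I'll book two days, expect roughly 22 hours of coupling, and sample for ³¹P NMR so that I can stop each reaction before much disiloxane opens. Then each gets 1.5 equivalents of iodine in fresh 50:1 lutidine/water for an hour at 0 °C.

I'll size the batches for about 40%. The precedent is just one other sugar, so one vial goes first, and I'll confirm that its anomeric proton remains coupled to phosphorus.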